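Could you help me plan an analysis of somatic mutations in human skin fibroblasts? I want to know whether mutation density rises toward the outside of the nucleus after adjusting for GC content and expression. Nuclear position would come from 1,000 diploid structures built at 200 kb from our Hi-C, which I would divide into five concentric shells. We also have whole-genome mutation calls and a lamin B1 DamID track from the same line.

Secure the shell assignments before running any regression. The tempting cleanup, dropping contacts below roughly 1%, removes interchromosomal restraints that collectively position chromosomes in the model. For populations like yours built solely from simulated fibroblast Hi-C, even a probability cutoff of 0.008 misplaces loci radially, whereas 0.002 returns the reference positions.

1. Give contacts between chromosomes their own cutoff, aiming for about 0.002, or two structures in your thousand.
2. Work down to it from the most probable contacts, letting each round converge. Sensible distances within chromosomes are no reason to quit early.
3. Produce a matching population that differs only in stopping at 0.008. You need this control because sequencing data carry ligation and counting noise, and the lower value's superiority in simulation may not carry over.
4. Withhold DamID from both, and see which better places regions with high DamID signal near the edge.

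In flat fibroblast nuclei, experimental Hi-C alone predicts lamina contact relatively poorly, and adding DamID greatly improves it. Once you have chosen the cutoff, rebuild with DamID included and assign mutations to shells from that final model.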